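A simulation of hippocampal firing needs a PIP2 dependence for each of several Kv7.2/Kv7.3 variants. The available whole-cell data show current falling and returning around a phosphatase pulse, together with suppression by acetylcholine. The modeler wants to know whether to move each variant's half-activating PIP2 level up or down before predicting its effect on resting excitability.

Ordinarily, resistance to depletion earns a lower half-activating level, K. But slow exchange could protect against phosphatase and receptor alike, even when K rises.

Consider steady state instead. In a simple one-site illustration, current density is I = Ac/(c + K), where A is maximal density and c is resting PIP2. If coexpressed PIP5K saturates the channels, density becomes A, so F = I(PIP5K)/I(basal) = 1 + K/c.

Therefore, measure both densities at +40 mV in matched transfections. Raise K when F exceeds wild type's and low basal current is fully rescued. Fit decay and recovery separately. Documented reversals are few, so obtain numerical values from excised-patch diC8-PIP2 curves.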